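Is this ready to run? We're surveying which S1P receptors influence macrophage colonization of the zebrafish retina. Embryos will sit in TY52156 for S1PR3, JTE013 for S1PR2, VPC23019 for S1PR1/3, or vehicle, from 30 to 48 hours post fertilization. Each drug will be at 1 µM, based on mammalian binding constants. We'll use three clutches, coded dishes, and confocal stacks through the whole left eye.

Cell counts invite observer bias, but coding the dishes deals with it. The weak point is that the panel's calibration comes entirely from other organisms. Potency and specificity can both change in a new animal, plausibly because its receptors differ or its tissues take up little compound.

Your dose is 50 to 100 times below the concentrations known to work in zebrafish embryos. Lower ones might act, but you risk four indistinguishable groups and a false conclusion that S1P is irrelevant. Simply raising it would leave the arms mislabelled. On the available rescue evidence, 100 µM TY52156 selects S1pr1, 50 µM VPC23019 seems to block all of S1pr1, S1pr2, S1pr3a and S1pr5a, and 50 µM JTE013 resembles vehicle against S1pr2.

I'd hold the survey until you've assigned the drugs yourself. Check which receptors the macrophages and retina express, and overexpress each separately by injecting one-cell embryos. Begin at 20 pg of mRNA for s1pr2 and 300 pg for the other three above. Compare every antagonist with vehicle from 5.5 to 24 hours, starting at these higher concentrations. Then name each arm for the phenotypes it actually rescues, and drop any that rescues none.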